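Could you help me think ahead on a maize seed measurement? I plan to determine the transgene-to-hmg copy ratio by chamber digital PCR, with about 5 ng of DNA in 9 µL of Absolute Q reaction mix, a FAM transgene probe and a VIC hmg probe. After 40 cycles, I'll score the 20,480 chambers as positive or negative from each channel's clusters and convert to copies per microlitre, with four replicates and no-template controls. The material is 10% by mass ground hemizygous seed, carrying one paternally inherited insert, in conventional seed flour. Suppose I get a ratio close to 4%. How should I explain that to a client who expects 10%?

Tell your client that about 4% by copy number is what this 10% by mass material should give. The two figures describe the same flour in different units.

Every maize genome copy carries hmg, but in these modified seeds only the paternal copy carries the insert. The embryo has one maternal and one paternal genome, so its ratio is one half. The endosperm has two maternal genomes and one paternal, so its ratio is one third. The maternal seed covering contributes little DNA and no insert. Since embryo and endosperm each supply very roughly half of the kernel's DNA, pure modified seed gives a ratio near 40%. Diluting that tenfold in conventional flour with a similar DNA yield gives about 4%, with some variation between varieties.

Could a brightness difference between FAM and VIC have lowered the ratio? It would have to leave true positives indistinguishable from negatives, and to turn 10% into 4% it would have to hide three in five transgene chambers. You score each channel against its own clusters after 40 cycles, so a dimmer positive counts just as much as a bright one. With separated clusters, the choice of dye does not move the result.

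For the report, you could write: "The measured transgene-to-hmg copy ratio is approximately 4%, consistent with 10% by mass of hemizygous seed carrying a paternally inherited insert, using an approximate conversion factor of 0.4."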